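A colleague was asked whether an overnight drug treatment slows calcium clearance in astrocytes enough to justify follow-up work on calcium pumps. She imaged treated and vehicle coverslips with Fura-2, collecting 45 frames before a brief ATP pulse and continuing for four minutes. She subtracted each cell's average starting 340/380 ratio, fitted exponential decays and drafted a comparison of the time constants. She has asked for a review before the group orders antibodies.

Hold the order and repeat the comparison after correcting each coverslip for drift. The draft assumes that ratioing cancels fading, yet the two signals may decay at different speeds. An upward creep would imitate slow clearance, and a downward one could conceal it.

She should fit D(t) = a·exp(−bt), with no sign restriction on b, to the field's mean background-subtracted ratio over the 45 pre-ATP frames only. Anchoring on the last frames would be especially harmful, since calcium left uncleared is the very effect she is seeking.

After extrapolating, she should replace each ratio R(t) with R(t)·D(0)/D(t), subtract a fresh baseline mean that excludes values beyond two standard deviations, and refit the decays. Merely adding a plateau term to the old fits will not do.

The follow-up is justified if a useful difference remains, nonresponding astrocytes are flat to the end, and the result withstands varying b within its uncertainty. Spontaneously active baselines cannot support this correction. If projected drift is negligible against the smallest responses in both groups, her original analysis stands.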